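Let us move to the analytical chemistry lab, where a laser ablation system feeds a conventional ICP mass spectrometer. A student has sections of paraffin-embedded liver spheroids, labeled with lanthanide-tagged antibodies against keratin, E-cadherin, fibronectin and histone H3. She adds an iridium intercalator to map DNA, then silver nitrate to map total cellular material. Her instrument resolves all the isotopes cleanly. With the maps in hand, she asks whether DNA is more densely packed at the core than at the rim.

A quick answer could report dense DNA where there is only precipitate. These two stains can form flakes holding both silver and iridium, and as little as 10 µM silver can do it. The spectrometer faithfully measures whatever the laser lifts, so changing instruments is no escape. Nor is deleting the silver map, since the misplaced iridium remains.

What should she do? First, she overlays the two maps and looks for shared specks lacking H3. If she can resolve cells, she also calculates Pearson correlations between their mean intensities. Iridium should track H3, and an unexpected association with silver sends her back to the images. She has to look, because the size of this effect has not been established.

Then, and this matters most, she stains fresh sections with no silver at all. Keratin, E-cadherin and fibronectin will supply the spheroid's shape. For each, she subtracts the 0.5th percentile, divides by the gap between the 0.5th and 99.5th percentiles, and clips between zero and one. Their average gives her an outline within which to compare core and rim.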